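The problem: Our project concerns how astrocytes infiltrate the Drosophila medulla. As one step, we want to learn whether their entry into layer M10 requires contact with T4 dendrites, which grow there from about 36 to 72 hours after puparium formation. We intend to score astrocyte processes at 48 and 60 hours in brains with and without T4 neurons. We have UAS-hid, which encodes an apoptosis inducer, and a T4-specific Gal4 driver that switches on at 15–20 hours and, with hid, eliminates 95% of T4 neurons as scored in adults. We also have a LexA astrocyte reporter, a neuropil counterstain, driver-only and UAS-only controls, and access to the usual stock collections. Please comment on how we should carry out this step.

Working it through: The experiment requires T4 dendrites to be absent when astrocytes arrive, whereas the 95% figure describes adults. Driver onset at 15–20 hours leaves 16–21 hours before dendrite growth. Gal4 accumulation, Hid production, caspase activation and corpse clearance must all fit into that interval. If each takes a few hours, ablation wins narrowly. If expression starts weakly or the neurons resist Hid, death could spread over days and still give the same adult count, since eclosion comes at about 100 hours.

Late killing would compromise either result. Normal entry could follow contact with dendrites that had not yet died, while dying dendrites could attract or divert astrocytes, which are phagocytic during metamorphosis. The driver-only and UAS-only controls cannot detect this, and a general neuropil stain will not distinguish T4 from other M10 processes.

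The survivors also matter. From known anatomy, there are about four T4 cells per column, and each mature arbor spans roughly seven columns. Coverage is therefore near 28-fold, and 5% survival leaves about 1.4 arbors per column. Randomly scattered survivors could touch three quarters of the columns. Young arbors are smaller, but more cells may be alive then, so substantial contact remains a real risk.

Direct killing of astrocytes is unlikely with a T4-specific driver, and their LexA reporter is independent of Gal4. Gross collapse of M10 would be visible in the counterstain. Neither concern needs an addition.

The decision is to establish the ablation at the relevant ages before scoring astrocytes. A membrane marker fused directly to a T4 enhancer, in a colour distinct from the astrocyte reporter, should be crossed in and examined at 36, 48 and 60 hours. If appreciable dendrites or debris remain, hid should be combined with UAS-reaper and the check repeated. The marker should stay in the final genotype, so that entry is scored in demonstrably T4-free territory. Incomplete clearance with hid alone seems more likely than not. Entry into cleared territory would argue strongly against a contact requirement, while failed entry would show dependence on T4 without proving that contact mediates it.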